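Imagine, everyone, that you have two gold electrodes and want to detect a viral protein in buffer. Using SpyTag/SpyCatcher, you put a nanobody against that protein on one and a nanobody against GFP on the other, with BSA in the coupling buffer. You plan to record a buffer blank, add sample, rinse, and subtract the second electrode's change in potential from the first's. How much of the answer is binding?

It may be less than you think. Binding takes the sensing electrode down. Meanwhile, proteins that the anti-GFP nanobody isn't meant to recognize take the control up, even with BSA, and even though they appear to leave when you rinse. Now subtract a positive number. Your answer gets more negative, exactly as if more target had bound. With real signals sometimes only about 10 mV at 100 nM, you can't spare a few millivolts.

Would your blank catch this? It contains no protein, so it never asks the question.

Here is what you do. After coupling, rinse with coupling buffer and PBS, and leave both electrodes overnight at 4 °C in 10 nM lysozyme in 1× PBS. That quiets the control, and the sensor still senses.

Next morning, incubate your blank and then your sample for 15 minutes each at physiological salt, washing and reading in 0.001× PBS each time. Give the sensing electrode an unrelated protein too, and expect little movement. Look at each electrode by itself, and then subtract.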